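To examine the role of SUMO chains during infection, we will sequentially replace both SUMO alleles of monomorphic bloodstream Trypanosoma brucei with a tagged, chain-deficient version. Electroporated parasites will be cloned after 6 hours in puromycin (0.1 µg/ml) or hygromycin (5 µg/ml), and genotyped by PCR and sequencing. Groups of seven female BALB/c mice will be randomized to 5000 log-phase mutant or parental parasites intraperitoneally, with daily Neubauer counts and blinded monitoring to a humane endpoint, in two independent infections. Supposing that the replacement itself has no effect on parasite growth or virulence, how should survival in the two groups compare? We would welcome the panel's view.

Your mutant will have passed through two rounds of selection and cloning that the parental line has not, so it could carry an unrelated change in fitness. That matters greatly in pleomorphic trypanosomes, where culture can erode stumpy formation and alter the infection. Your monomorphic line has already largely lost that brake and usually remains highly virulent after routine transfection. Going from 5000 parasites to terminal parasitaemia takes roughly 17 or 18 doublings, so even a 10% slower clone would gain its host only about half a day. Prolonged survival would need a substantial defect, which is possible but uncommon.

Cloning could also fix a different surface glycoprotein variant. In naive mice, however, these parasites generally outrun the antibody response whichever coat they carry, so I would expect little effect.

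If the replacement is neutral, survival should be essentially the same in both groups. Expect steadily rising parasitaemia and humane endpoints at roughly five to seven days, with the groups within about a day of each other. If the mutants instead give remissions or several extra days of survival, an independent clone or a wild-type add-back would confirm that SUMO chains are responsible.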